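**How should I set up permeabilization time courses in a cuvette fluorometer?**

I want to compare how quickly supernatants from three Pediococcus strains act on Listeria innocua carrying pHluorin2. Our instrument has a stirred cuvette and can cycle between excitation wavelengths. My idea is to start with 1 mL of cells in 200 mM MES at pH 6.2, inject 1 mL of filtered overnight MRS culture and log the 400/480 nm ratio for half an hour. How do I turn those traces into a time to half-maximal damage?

**Best answer**

Traces collected that way could show a fast drop for an inactive strain, or little change for a potent one. Overnight Pediococcus broth is usually acidic and loaded with lactate. At roughly pH 4–4.5 and 100 mM lactate, a 1:1 addition can suppress fluorescence and flatten both excitation peaks despite your buffer. The instrument keeps dividing one signal by the other, although the quotient no longer tracks permeability. The acid and lactate can also kill the sensor themselves.

The essential changes are to neutralize before injecting and to add a third wavelength.

1. Bring each filtrate to pH 6.2 with NaOH.
2. Prepare control runs with sterile medium, nisin at 10 µg/mL final, and neutralized filtrates from a known producer and a non-producer.
3. Set emission to 520 nm and cycle excitation through 400, 440 and 480 nm, keeping each cycle short relative to the response. Record a baseline, inject and follow for 30 minutes.
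4. At every time point, including along flat traces, require (F400 − 2×F440 + F480)/3200 > 0. This confirms a dip between the peaks. If a run fails, set it aside, measure the cuvette's pH and redo it.
5. If a run is marginal or fainter than the equally diluted controls, compare full excitation spectra. Leaky cells at pH 6.2 still show two peaks.
6. Convert valid points with R = F400/F480 and percent intact = 100×(R − Rnisin)/(Rmedium − Rnisin), using the nisin plateau and the time-matched medium value. Report when each trace crosses 50%.
7. Verify active strains with fresh filtrates adjusted precisely to 6.2. For inactive ones, mix an aliquot from the cuvette with an equal volume of rich broth, and compare its four-hour absorbance gain at 600 nm with untreated and antibiotic controls.

Neither the mechanism nor the prevalence of the flattening is established, so run one control filtrate both raw and neutralized and overlay the spectra. Even a valid flat trace speaks only for this sensor, dose and growth condition.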